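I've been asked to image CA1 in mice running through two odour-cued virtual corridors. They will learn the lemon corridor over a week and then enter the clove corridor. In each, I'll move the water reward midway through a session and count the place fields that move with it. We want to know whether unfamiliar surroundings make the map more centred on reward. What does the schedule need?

Above all, I need a group tested in clove only after as many fixed-reward laps there as in lemon. On tactile belts, in one setup at least, mouse CA1 fields follow the reward more on the second belt, and still do once it is well learned. If my corridors behave that way, testing only on the first clove day would make a lasting change look like a novelty response.

Labs get different results, and in virtual reality the increase can be modest, so I'll pilot a few mice first. For each corridor, I'll count fields that stay, follow the reward or do neither. If those fractions hardly differ, I'll work from that baseline.

If clove clearly favours the reward, I'll swap the starting odour for half the main cohort and retest some mice in their starting corridor, to cover the extra day and repeated move. A bias that outlasts matched training can't be novelty alone. I'm reserving rig time for that training and keeping first and second corridors separate in the analysis.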